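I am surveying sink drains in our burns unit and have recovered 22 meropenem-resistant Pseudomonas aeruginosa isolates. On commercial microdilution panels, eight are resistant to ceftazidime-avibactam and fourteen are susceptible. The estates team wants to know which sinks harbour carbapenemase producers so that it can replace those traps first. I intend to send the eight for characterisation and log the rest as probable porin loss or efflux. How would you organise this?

Screen all 22 for VIM, IMP and NDM by PCR or lateral flow, alongside your other carbapenemase targets, before ranking any sinks.

Your shortcut could leave a contaminated trap in place. These metallo-enzymes escape avibactam, but they depend on zinc, and ordinary panel broth apparently supplies too little for some producers to test resistant. Expect a few percent to a tenth of P. aeruginosa carriers to look susceptible. That varies between collections, and Enterobacterales from the drains would need screening too.

For a susceptible carrier, flag the MIC as unreliable and check activity before assuming a zinc effect:

1. Incubate 10 µg meropenem disks for four hours in broth suspensions with and without 5 mM EDTA.
2. Transfer them to a susceptible E. coli lawn overnight.
3. Provided the EDTA-free test shows carbapenemase activity, read a zone at least 5 mm wider with EDTA as a metallo-enzyme.

A negative result could reflect a broken gene or masking by a serine carbapenemase, so sequence those isolates. Finally, divide susceptible carriers by all carriers to get your own rate.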